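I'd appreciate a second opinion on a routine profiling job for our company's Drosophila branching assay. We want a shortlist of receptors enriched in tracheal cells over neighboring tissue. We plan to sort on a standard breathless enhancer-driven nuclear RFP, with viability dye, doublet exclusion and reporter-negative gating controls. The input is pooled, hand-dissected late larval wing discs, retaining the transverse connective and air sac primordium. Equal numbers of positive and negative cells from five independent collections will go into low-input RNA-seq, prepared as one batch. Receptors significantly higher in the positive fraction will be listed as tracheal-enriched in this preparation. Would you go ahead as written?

Starting at the dissection, keeping the transverse connective and air sac primordium puts the relevant tracheal cells in the tube, alongside a much larger number of disc epithelial cells and myoblasts. Tracheal cells will be a small minority, but pooling and low-input libraries suit that. Dissociation may release air sac cells more readily than cells attached to cuticle, which would weight the positive fraction toward them. That could cost you some receptors without making the recovered ones falsely tracheal.

At the sorter, the main way for another cell type to enter the positive gate is by sticking to a tracheal cell, particularly the myoblasts lying against the air sac. Doublet exclusion should make that small, and a nuclear label is unlikely to be carried onto neighbors by torn cell processes. The viability dye and reporter-negative controls cover dying and autofluorescent cells. Any dim tracheal cells falling into the negative gate will be heavily diluted by disc cells, so they should barely reduce the contrast.

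The negative fraction is an average dominated by epithelium, so a receptor shared by trachea and a minor neighboring population could still score as enriched. That would matter if you were claiming tracheal specificity, but you are claiming enrichment in this preparation, which is what the comparison measures.

Finally, both fractions experience the same dissociation, so much of the handling response should be shared. Equal cell numbers and a single library batch limit technical differences, and five independent collections give reasonable replication, with the fractions naturally paired by collection. Very weakly expressed receptors may be missed, which is acceptable for a shortlist.

I see nothing here likely to undermine the list you want, and I am fairly confident it will be informative. Yes, I would go ahead as written.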